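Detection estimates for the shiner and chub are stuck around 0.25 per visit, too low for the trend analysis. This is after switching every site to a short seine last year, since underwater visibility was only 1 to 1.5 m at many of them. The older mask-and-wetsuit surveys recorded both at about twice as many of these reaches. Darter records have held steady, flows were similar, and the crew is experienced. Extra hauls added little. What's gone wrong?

The switch to a short seine is the likeliest cause. In wadeable warmwater streams, snorkelling usually detects open-water minnows better even at 1 to 1.5 m visibility, and cloudier water lowers seine detection too. Shiners and chub probably outswim the net or shelter in pools and cover, while darters stay catchable on the bottom. Extra hauls miss the same fish.

1. Snorkel and then seine eight to ten reaches on the same day, including some with 1 to 1.5 m visibility and some where records stopped. Seeing fish the net misses confirms a gear problem.
2. If so, restore snorkelling wherever visibility exceeds about 1 m and you can identify both species, visiting at least twice a season. Below that, try a longer, deeper bag seine, driving fish towards a block net, or use backpack electrofishing.
3. If both methods miss them at formerly occupied reaches, check with electrofishing or eDNA, as the decline may be real.

Include method, visibility and depth as detection covariates, letting species, visibility and depth effects vary by method, and keep some paired surveys so the gear change isn't mistaken for a trend.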